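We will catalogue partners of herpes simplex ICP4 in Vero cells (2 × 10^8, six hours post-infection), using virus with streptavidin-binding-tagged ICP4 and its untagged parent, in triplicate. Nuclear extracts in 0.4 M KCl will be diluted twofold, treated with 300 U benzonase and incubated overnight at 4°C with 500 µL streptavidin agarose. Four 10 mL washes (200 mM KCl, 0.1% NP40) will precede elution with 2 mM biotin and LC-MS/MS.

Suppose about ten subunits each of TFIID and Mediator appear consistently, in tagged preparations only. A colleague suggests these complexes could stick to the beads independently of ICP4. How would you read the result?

Large nuclear complexes can adsorb to agarose, and an overnight incubation with 500 µL of resin gives them the opportunity. For that to explain this result, however, TFIID and Mediator would have to stick to the beads in all three tagged preparations and in none of the three untagged ones.

The parental virus tests exactly this. Its extracts contain the same host complexes, have undergone the same infection, and meet the same resin, washes and elution. Anything binding the agarose or streptavidin independently of ICP4 should appear on both sides. A protein near the detection limit might be missed in the controls by chance, but that cannot reasonably account for about twenty subunits, belonging to two defined complexes, following the tag in every replicate.

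The purification also works against bead background. Biotin gently displaces the streptavidin-binding tag, leaving most material adsorbed to the resin behind, while naturally biotinylated proteins remain largely bound. Four washes of roughly twenty bed volumes each leave very little unbound extract, and benzonase reduces copurification through long stretches of nucleic acid. Recovering many subunits of each complex is what one would expect if assembled complexes were carried along with the bait, and it fits ICP4's role as a regulator of RNA polymerase II transcription.

Independent sticking to the beads does not explain the result, and the planned control is sufficient to answer the colleague. TFIID and Mediator copurify specifically with ICP4 at six hours after infection, and both belong in the catalogue as ICP4-associated complexes.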